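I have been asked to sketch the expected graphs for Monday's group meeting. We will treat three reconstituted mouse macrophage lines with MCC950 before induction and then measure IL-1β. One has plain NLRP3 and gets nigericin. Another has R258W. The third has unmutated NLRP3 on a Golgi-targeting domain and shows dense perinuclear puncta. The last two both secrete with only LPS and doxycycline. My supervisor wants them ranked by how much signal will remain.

The Golgi fusion belongs at the top. Going by sequence, I would have grouped it with plain NLRP3, and going by spontaneous activity, with R258W. Both of those should fall steeply. What sets the fusion apart is activation by imposed clustering, which likely eases open the NACHT conformation that MCC950 holds closed. Having the drug there first should make little difference.

I will draw it staying close to vehicle across 0.1–10 µM, perhaps with a shallow dip but no convincing dose trend. The axis will be 100 × treated/vehicle, line by line.

Someone will ask whether NACHT is being bypassed, so I will propose oridonin at 0.5–2.5 µM, CY-09 at 1.5–6 µM and G5 at 0.3–1.25 µM, given half an hour before LPS and doxycycline, with collection around 11 hours. I expect descending curves at doses that spare trimerized pyrin domains. Loss of activity in a Walker A fusion would complete the argument.

The sketch is provisional, since few fusions have been characterized and the structural explanation is an inference.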